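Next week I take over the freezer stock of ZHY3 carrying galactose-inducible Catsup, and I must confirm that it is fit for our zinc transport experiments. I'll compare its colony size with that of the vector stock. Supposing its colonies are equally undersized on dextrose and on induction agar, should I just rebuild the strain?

Replacing a sickly clone is the normal response, though with Catsup it risks discarding a working construct. Once induced, this ER/Golgi transporter slows ZHY3 through surplus cytosolic zinc, which shows up as rescue by the chelator TPEN and worsening by zinc.

But my supposed defect is just as bad on dextrose, where Catsup isn't expressed, so transport can't be responsible. I'll restreak both stocks on fresh selective medium and verify the plasmid. If the colonies stay small, I'll rebuild the strain from healthy host cells.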